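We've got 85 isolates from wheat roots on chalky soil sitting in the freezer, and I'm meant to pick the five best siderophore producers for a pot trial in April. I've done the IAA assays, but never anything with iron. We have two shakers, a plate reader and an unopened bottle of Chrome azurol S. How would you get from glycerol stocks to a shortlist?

I'd screen all 85 with the liquid Chrome azurol S (CAS) assay, then retest the best 15. Siderophores strip iron from the blue dye, turning it orange. Allow about a month.

Streak the stocks onto tryptic soy agar or R2A to check purity. Meanwhile, get HDTMA, ferric chloride, anhydrous piperazine and 5-sulfosalicylic acid, make Schwyn and Neilands' CAS shuttle solution, and store it in plastic in the dark. Stray iron suppresses production, so use ultrapure water and plasticware or acid-washed glass. Desferrioxamine makes a good positive control.

Grow each isolate in 5 mL of low-iron medium in loosely capped 50 mL tubes at 28 °C and 180 rpm. MOPS minimal medium without iron, with 0.2% casamino acids, suits a mixed collection. Run separate cultures on 0.4% glucose and 0.4% succinate, plus sucrose if space allows, because a strong producer can look weak or negative on any one carbon source. Start with phosphate around 1 mM and avoid citrate, since both interfere with CAS. Low phosphate can cut production, though, so first try several isolates with full M9 phosphate (about 70 mM) too. If that yields more, use it and dilute both supernatant and reference fivefold in water for the assay. Subculture once at 1:100 to run down stored iron, then sample at 48 and 72 hours, and on days 5 and 9 for late producers.

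Record OD600, spin, and mix 100 µL of supernatant with 100 µL of reagent in duplicate. Read at 630 nm after an hour. Percent siderophore units are 100 × (reference − sample)/reference, using the matching uninoculated medium plus reagent as the reference. Retest the leaders as three independent cultures, diluting anything above about 60%, because saturation makes good producers look identical. Rank on each isolate's best dilution-corrected activity across conditions, both total and per OD. For isolates that won't grow in these media, use a CAS agar overlay on R2A and look for halos.

For chalky soil, also check that the finalists grow and produce at about pH 8. Sequence their 16S genes to drop likely pathogens and avoid picking five near-identical strains, then use your IAA results to break ties. Keep one nonproducer as a comparison for the pots.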